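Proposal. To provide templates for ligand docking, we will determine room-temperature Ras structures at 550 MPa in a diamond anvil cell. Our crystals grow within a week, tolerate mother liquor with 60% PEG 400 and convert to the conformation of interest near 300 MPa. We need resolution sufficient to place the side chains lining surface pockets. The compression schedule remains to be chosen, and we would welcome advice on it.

Review. The state you want lies across a transition that the whole crystal must make while staying in register. In such cases, the history of the sample can matter as much as its final conditions. The likely reason is that concerted switching takes a long time, whereas prompt compression leaves unlike conformers side by side.

For your crystals, the natural choice of ramping straight to 550 MPa would extinguish diffraction at about 300 MPa. You would get no templates, and might abandon a conformation that is quite accessible. One might guess that the answer is to linger at the transition or the target, but neither is known to work.

What works for this Ras form is an overnight incubation well below the transition, so please write that in. Stabilize the crystal in your PEG medium, raise it to about 200 MPa and hold for 12–16 hours. Weaker diffraction at this stage is no reason to replace it. Measure the pressure again before continuing. Increments of 50 MPa every 5–10 minutes are reasonable, though that rate has not been validated. Follow cell volume for a break in its decline, possibly a slight expansion, and collect at 550 MPa when both pressure and cell have stabilized.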